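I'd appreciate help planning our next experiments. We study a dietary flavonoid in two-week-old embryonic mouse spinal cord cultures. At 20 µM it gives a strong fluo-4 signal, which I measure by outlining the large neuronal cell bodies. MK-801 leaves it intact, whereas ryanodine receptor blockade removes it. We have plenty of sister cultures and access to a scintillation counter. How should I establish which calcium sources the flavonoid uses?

Your priority is to look for entry that those outlines cannot see. Cell bodies are rich in ryanodine-sensitive stores, while NMDA receptors cluster on dendrites. Both of your inhibitor results are thus compatible with substantial influx.

1. Set up vehicle and several flavonoid concentrations on either side of 20 µM. Somatic sensitivity to MK-801 may emerge only at a severalfold higher dose.

2. Cross these with no blocker, 0.5 µM MK-801, store blockade, and both. Verify that MK-801 blocks a glutamate response. For stores, try 200 µM ryanodine with 2.5 µM bastadin 12, as ryanodine alone sometimes fails.

3. Focus where processes are visible. Apply fixed rules to baseline images to make somatic, neurite, and all-cell masks, and check that each detects an NMDA response. Keep the neurite result separate, because bright somata dominate averages.

4. Subtract background and compute (F − F₀)/F₀, using each mask's baseline as F₀. Read it near one and five minutes, since inhibition may be clearer on the plateau.

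5. Measure entry directly under the same conditions, especially if imaging shows none. Add ⁴⁵Ca together with the flavonoid for ten minutes, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, then lyse and count. Whole-well fluorescence is too insensitive and prone to drift to replace this.

6. Calculate fractional block = 1 − (flavonoid with blocker − blocker alone)/(flavonoid − vehicle). On their own, MK-801 can roughly halve basal uptake and store blockers can raise it markedly. Do not merge counts and fluorescence into source percentages, because they measure different quantities.

Evoked uptake that MK-801 prevents shows NMDA receptor involvement, though possibly indirect. If it persists with stores blocked, it probably does not require release. Evidence for this mismatch between assays is narrow, and the dendritic location is an inference, which your neurite traces will test in spinal neurons.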